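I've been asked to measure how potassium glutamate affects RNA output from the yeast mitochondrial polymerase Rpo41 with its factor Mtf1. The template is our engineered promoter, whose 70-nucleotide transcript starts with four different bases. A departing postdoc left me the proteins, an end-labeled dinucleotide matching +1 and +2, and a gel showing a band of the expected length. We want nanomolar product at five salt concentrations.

Is there any reason to replace that dinucleotide? There would be at the human light-strand promoter, where the transcript begins with three identical bases. A dimer can slide within that run or add the fourth base early and become a dead end. There I would choose the 5′-phosphorylated +1 to +3 trimer, which also primes better than one shifted to end at +4.

My first four bases all differ, however. The dimer has one matching register at the start site and no run to slide along. A preference belonging to a human promoter and polymerase gives me no reason to redesign this yeast assay, so I'll use the primer I have.

I'll add all four unlabeled NTPs, make sure primer is saturating and in excess over product, and choose a time that is linear at every salt concentration. I'll stop the denaturing gel before free primer runs off. The fraction of lane counts in the 70-nucleotide band, multiplied by total primer concentration, gives the primed product to plot against salt.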